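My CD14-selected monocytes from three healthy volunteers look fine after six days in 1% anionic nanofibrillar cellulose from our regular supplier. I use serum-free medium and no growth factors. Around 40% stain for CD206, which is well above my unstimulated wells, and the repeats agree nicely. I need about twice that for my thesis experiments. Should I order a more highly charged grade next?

Change the chemical group, because charge alone does not predict this response. Standard anionic cellulose is usually carboxylated, and your yield is typical of it. Phosphorylated nanofibrils can bring you to around four-fifths positive at similar stiffness. Buy them at 0.5%, with about 0.84 mmol/g of phosphate. To avoid thinning the gel, mix 950 µL with 50 µL of 10× PBS, then add just 50 µL of concentrated cells. The supporting evidence is still small, so run old and new gels side by side with the same volunteers' cells.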